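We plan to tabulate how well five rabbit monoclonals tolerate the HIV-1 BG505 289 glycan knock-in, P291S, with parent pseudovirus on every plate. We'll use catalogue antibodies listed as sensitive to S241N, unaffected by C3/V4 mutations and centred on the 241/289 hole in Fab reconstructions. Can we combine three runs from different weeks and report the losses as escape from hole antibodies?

Weekly drift would be most people's concern, but your same-plate parent provides the reference for that. The subtler issue is attaching a site's name to one mutant's effect, since a local change can disrupt adjoining functions as well. P291S also blocks C3/V4 antibodies, so with unmapped samples your label could exaggerate the hole response.

That can happen only when the knock-in supplies the assignment. Your antibodies already have the evidence that supports a hole epitope, including footprints that exclude the bordering fusion peptide. Go ahead with your three runs. Calculate 100 × parent IC50 / mutant IC50 within each, summarize by antibody, give a bound where no IC50 is reached, and report the losses as escape from hole antibodies.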